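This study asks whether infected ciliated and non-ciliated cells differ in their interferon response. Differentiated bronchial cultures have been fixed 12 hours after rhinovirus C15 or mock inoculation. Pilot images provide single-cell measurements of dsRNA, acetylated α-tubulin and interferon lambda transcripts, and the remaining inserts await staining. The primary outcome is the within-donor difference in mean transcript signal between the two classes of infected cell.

Classes will be assigned after adding a FOXJ1 stain, with positive cells counted as ciliated whether or not cilia are visible. Infection can remove apical tubulin staining while FOXJ1 persists, so grouping by tufts would credit the response of damaged ciliated cells to non-ciliated cells. Tubulin pattern will be analyzed as a separate outcome. Because results vary between laboratories, we will first check that FOXJ1-positive cells lack tufts more often among infected cells than among uninfected neighbors and mocks, and that tufted infected cells generally retain FOXJ1.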